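When a drug changes two things that both feed your measurement, subtraction credits everything to the one on the label.

Neuroscientists estimate how much calcium enters a dendrite through T-type channels by blocking them. But the blockers can also shrink the local voltage spike that opens other calcium channels, so the drop probably exaggerates the T-type share.

Nanoparticle researchers use fucoidan to block a receptor through which macrophages swallow protein-coated particles. At high doses without serum, it can also boost uptake of bare particles, for unknown reasons. Such a boost could hide the blockade. These errors run in opposite directions, but each comes from reading two effects as one.

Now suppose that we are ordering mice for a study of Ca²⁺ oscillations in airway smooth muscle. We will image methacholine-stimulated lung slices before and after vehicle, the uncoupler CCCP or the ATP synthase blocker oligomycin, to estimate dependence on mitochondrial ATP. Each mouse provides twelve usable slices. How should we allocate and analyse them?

Our ATP estimate also hangs on one blocker doing one thing. Oligomycin corresponds to the T-type drugs, and the counterpart of the shrinking spike is a rise in reactive oxygen species, or ROS, as electrons back up in the respiratory chain. In arterial muscle, these can suppress oscillations, so oligomycin mimics CCCP by a different mechanism. Unlike fucoidan's extra action, this one would inflate our estimate, however many mice we bought. Laboratories disagree about it, and in airways it is a suspicion to check.

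So plan six conditions: vehicle, 1 µM oligomycin for twenty minutes and 1 µM CCCP, each with and without 10 µM MitoTEMPO, a mitochondrial antioxidant. From every mouse, give each condition one slice for calcium and one for total ROS and superoxide. Calculate inhibition as 1 − after/before, count mice as replicates, and test whether antioxidant lessens each drug's effect before crediting anything to ATP.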